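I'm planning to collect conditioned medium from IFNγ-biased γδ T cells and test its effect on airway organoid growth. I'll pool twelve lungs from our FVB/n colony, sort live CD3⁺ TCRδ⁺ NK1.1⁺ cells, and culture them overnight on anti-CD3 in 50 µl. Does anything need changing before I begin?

You're relying on a proxy outside the background where it was validated. Proxies are often shared, so a change of context can leave them reporting on something else. Chromatin researchers meet this with MPP8, a protein used to locate the HUSH silencing complex: it also binds independently, and its signal can climb as the complex disappears.

Your proxy is NK1.1, and its other bearers are lung Vγ6⁺ cells. Your medium would probably come mostly from IL-17-biased cells, so you'd misattribute any organoid response.

The marker switches allegiance between strains, from CD27⁺, IFNγ-biased cells in C57BL/6J to CD27⁻, IL-17-biased cells in FVB/n. Replace your NK1.1 gate with a CD27⁺ gate, drawn against a fluorescence-minus-one control. Don't require both, which wastes scarce cells without proven gain. Keep the CD27⁻ fraction to make comparison medium.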